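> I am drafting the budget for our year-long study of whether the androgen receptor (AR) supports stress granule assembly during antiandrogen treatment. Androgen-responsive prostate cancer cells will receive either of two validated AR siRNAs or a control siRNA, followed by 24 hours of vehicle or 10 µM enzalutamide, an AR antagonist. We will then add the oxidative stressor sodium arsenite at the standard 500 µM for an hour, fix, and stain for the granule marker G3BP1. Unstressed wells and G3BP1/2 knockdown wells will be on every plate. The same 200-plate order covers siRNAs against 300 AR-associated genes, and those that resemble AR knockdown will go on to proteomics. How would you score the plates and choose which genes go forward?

The natural score is the fraction of cells with granules, with genes ranked by similarity to AR knockdown. That needs AR knockdown to look different from control, so let's see whether it could.

From general knowledge of arsenite, 500 µM for an hour drives eIF2α phosphorylation close to its maximum and gives granules in upwards of 90% of cells in many lines. Granules usually appear within 15 to 30 minutes. Suppose losing AR doubled the dose needed for a half-maximal response, from 100 to 200 µM. On a steep curve, with a Hill coefficient of four, your wells would read almost 100% versus 98%, whereas at 150 µM they would read about 84% versus 24%. Those numbers are illustrative, but a large effect could vanish, and a fifteen-minute delay could disappear within the hour too.

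Would the controls warn you? Unstressed and G3BP1/2 knockdown wells would give beautiful separation regardless, particularly as the knockdown removes the very protein you stain. Could granule size or number rescue things? Possibly, but fusion and cell size affect both, so I wouldn't stake a year on them. Off-target effects worry me less, since you have two validated siRNAs.

The serious risk, then, is that AR knockdown looks like control. Every inert siRNA would resemble it, and proteomics would receive an essentially arbitrary list.

I would therefore hold the 200-plate order and budget a few plates first, crossing control and both AR siRNAs, with and without enzalutamide, against roughly 50 to 500 µM arsenite at 30 and 60 minutes. Pick a condition where about half to two-thirds of control cells respond and both AR siRNAs reproducibly lower that fraction. If none exists, there is no AR phenotype to match, and the screen should not run as designed.

If one does, screen there, score the granule-positive fraction against same-plate controls, and advance genes whose independent siRNAs reproduce AR's reduction and its pattern across vehicle and enzalutamide. I think saturation at your current dose is likely, so release the money only once that pilot shows a window.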